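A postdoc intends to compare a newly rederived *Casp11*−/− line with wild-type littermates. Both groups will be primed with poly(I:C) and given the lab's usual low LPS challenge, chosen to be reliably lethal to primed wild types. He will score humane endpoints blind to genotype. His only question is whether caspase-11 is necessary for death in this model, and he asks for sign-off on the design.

A low challenge causes trouble when survival is used to assign a compound to its target. Primed mice need TLR4 to die below about 25 mg/kg LPS in PBS, so a drug that blocks TLR4 can be mistaken for one that inhibits caspase-11. Such studies need a dose that also kills primed *Tlr4*−/− mice.

This plan asks only about necessity, and answers it by deleting the gene. There is no compound whose action has to be inferred. If the knockouts live while their littermates reach endpoints, caspase-11 is required under these conditions. That remains true when TLR4 is required as well, because an outcome can depend on two proteins at once.

Moving to 25 mg/kg would leave only about a quarter of the knockouts alive. He would need more animals and a harsher procedure to answer the same question.

I approve the design at the usual dose. He should match the littermates for age and sex, keep the blinded scoring, and run it as proposed.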